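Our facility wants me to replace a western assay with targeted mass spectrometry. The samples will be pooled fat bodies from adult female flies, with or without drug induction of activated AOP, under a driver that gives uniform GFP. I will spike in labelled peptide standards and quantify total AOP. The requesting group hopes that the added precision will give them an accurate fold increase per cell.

Better precision won't restore what homogenising erases. Activated AOP piles up in roughly one fat body nucleus in four, although GFP fills the tissue. I favour differences in how cells express or handle AOP after the driver has acted, with uneven driver activity smoothed over by persistent GFP as the outside chance. On both accounts, my peptide ratio B is a mean over unlike cells.

Before digestion, then, several flies from each condition must be set aside for AOP immunostaining. DAPI will define which cells get measured, and comparison with uninduced tissue will give the responder share, f. I'll vary the cutoff to see how firm that share is.

For cells of like size and baseline, a candidate responder ratio is [B − (1 − f)r]/f, where r is the remainder's fold change. Stray unresponsive tissue would drag it down, so dissections must be clean.

I'll deliver B as a tissue mean with f and the distributions, adding the responder ratio only if relative whole-cell staining matches it.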